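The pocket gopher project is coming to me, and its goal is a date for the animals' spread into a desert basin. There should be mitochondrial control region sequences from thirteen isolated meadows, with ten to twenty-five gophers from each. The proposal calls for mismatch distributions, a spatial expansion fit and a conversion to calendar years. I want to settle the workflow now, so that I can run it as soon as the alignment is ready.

Isolated meadows remind me of strongly structured grey mouse lemur populations. Where those carry two nonzero mismatch peaks, Arlequin's spatial expansion model clears the fit test with one peak unexplained. Its τ lands on the dominant peak at each site, older or younger, and the dates end up severalfold apart. I can't take it for granted that a result from one lemur locus carries over to gophers, but I won't let a P value choose my date.

So the main job is a page of plots with data and fitted curve together. Each polymorphic meadow gets a panel, as all should reach a workable ten sequences, and the pooled basin gets another. Meadow panels will be noisy and may be short of a peak. The basin panel shows peaks better but mixes in between-meadow comparisons. My trigger is therefore a nonzero peak missed by the basin fit and visible inside meadows as well.

Without that trigger, and with all recurring peaks fitted, I can use τ as the proposal intends.

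With it, both peaks go in the report, along with a record of which one each meadow's τ matches. I'll compute no basin average and tell no story about which meadow was reached first.

Interpretation then waits for a simulation of successive expansions. I'll adapt SPLATCHE to populate one grid and restart on an empty one from 50 founders. My settings will be 50 × 50 demes, a carrying capacity of 50, migration at 0.1 and growth at 0.2, with timing from the observed peaks. I'll draw samples within single demes, run 1,000 replicates, and view my data against their mean and 95% envelope. I'll also browse single runs, since some lose a peak. Having supplied the timing, I can claim only that two expansions could do this, and renewed contact between ancient lineages stays a candidate.

For provisional ages, I'll take each observed mode, multiply by generation time in years, and divide by 2μL, where μ is the rate per nucleotide per generation and L is alignment length. I'll build the script to output a range for every recurring peak, across meadows and plausible rates.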